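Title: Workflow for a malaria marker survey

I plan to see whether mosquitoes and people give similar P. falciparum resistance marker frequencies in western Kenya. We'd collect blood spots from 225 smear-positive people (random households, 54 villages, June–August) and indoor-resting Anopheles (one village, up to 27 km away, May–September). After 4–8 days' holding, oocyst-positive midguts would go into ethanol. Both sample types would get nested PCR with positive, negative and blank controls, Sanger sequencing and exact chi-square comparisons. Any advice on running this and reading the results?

Oocysts come from gametocytes in recent human blood meals, so both sample types draw on the circulating parasite population. Using one village for mosquitoes would mislead only if its marker frequencies differed appreciably from the surrounding area. Within 27 km in western Kenya, transmission is high, people carry parasites between villages, and drug use is similar. Geographic differences should therefore be small beside your sampling error, and your seasons overlap, so the comparison is reasonable.

Collect plenty of mosquitoes, because only a minority will have oocysts. Near a frequency of 50%, 225 people give a 95% interval of roughly ±7 percentage points, and 100 positive midguts give roughly ±10. Evaporate the ethanol before extraction. Blood usually carries more clones than a midgut, so record mixed Sanger peaks and compare estimated allele or dominant-allele frequencies, without scoring every mixture as mutant.

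Expect broadly similar frequencies. Report each difference with its confidence interval, allow for testing several markers, and read narrow intervals around zero as support for using mosquitoes in surveillance.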